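An analyst who gets identical results from a brain-imaging pipeline twice may mistake that for certainty. If the random seed of its denoiser, ICA-AROMA, was fixed, both results are one arbitrary draw. Other seeds can change which pipeline appears to remove head motion best. In general, an error estimate omits the uncertainty from anything held constant while it was calculated.

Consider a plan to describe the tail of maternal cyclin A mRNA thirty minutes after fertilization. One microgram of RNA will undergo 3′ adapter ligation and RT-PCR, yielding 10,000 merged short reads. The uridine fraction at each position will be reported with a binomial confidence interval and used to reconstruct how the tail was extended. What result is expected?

The interval comes entirely from counting within one experiment, so it says nothing about how the answer would move under another procedure. The library is the fixed seed. With 10,000 reads, a fraction near one half carries a 95% interval of about one percentage point either way, however biased the library may be.

Such a fraction is quite possible. Amplicons made this way can put uridine on a par with adenosine at the first position when another method gives only a few percent. A precise-looking peak could thus suggest a false initiating step.

Unlike seed variation, this unexplained discrepancy cannot be assumed to average away, and no recalculation from these reads can exclude it. Build an independent ribodepleted RNA-seq library from the same time point. Verify the UTR boundary against the genome, then divide uridine counts by the tails reaching each position. A few dozen junction reads can expose a gap this large. Report each method's counts without applying a correction factor, and accept the abundance and placement of non-A bases only where the methods concur.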